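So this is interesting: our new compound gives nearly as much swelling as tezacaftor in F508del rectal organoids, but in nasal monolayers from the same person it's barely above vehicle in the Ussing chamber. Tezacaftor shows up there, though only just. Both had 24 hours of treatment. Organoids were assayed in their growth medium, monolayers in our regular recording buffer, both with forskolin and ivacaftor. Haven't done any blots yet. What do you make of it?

My best bet is that your compound is a real but weaker corrector, and the organoids flatter it. Rectal organoids express plenty of CFTR and swelling can saturate, especially with high forskolin plus ivacaftor. Your nasal assay has the opposite problem: if tezacaftor barely registers, anything slightly weaker will look like vehicle.

The other good candidate is the change of solution. If the compound stayed in the organoid medium but was absent from the recording buffer, you could have lost a reversible effect, including potentiation that adds to ivacaftor. Check the recipe for phosphate too. Growth medium contains it, but some buffers don't, which can lower corrected F508del current and might be shrinking both nasal responses. A true tissue difference comes third.

I'd first titrate forskolin in the organoids, from about 0.02 to 5 µM, and see whether the compounds separate at the low end. Include acute addition, 24 hours with washout, and continuous exposure. Acute activity suggests potentiation or raised cAMP, while activity that needs pretreatment suggests correction. Check for swelling without forskolin too, and use CFTR-null organoids if available.

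For the monolayers, keep the compound in the bath, apply a chloride gradient and measure CFTRinh-172-sensitive current. If phosphate is missing, compare inserts with and without 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ in both baths, matching potassium, chloride and pH. The effect needs apical sodium, so make the gradient with sodium gluconate. Testing your compound and tezacaftor each on top of 3 µM elexacaftor should widen the window.

Then blot both tissues for band C, since an increase would support correction. If the mismatch persists, rectal monolayers in the Ussing chamber will separate tissue from assay.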